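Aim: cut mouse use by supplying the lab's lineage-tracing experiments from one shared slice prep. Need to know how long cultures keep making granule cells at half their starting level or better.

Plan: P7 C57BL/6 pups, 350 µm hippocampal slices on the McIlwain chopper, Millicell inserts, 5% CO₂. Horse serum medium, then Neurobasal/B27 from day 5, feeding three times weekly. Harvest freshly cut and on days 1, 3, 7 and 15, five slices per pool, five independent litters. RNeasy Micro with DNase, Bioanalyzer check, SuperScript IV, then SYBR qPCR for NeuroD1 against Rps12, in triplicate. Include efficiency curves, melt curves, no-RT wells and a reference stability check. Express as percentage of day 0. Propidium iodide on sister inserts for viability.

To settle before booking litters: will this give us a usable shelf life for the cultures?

A shelf life for lineage tracing depends on how many new granule cells a slice can still produce on a given day. The proposed number is the abundance of NeuroD1 RNA relative to Rps12 across the whole slice, so the question is how closely those quantities move together.

The technical risks are well covered. DNase and no-RT wells address genomic DNA, efficiency and melt curves support the quantification, and five litters provide independent preparations. Glial growth and neuronal death could shift the denominator, although the reference check and propidium iodide offer some warning. The medium change on day 5 may affect neurogenesis, but it belongs to the culture method whose useful life is being tested.

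The origin of the transcript is harder to resolve. NeuroD1 rises in late progenitors and neuroblasts, but remains expressed after their final division, and persists at lower levels in older granule cells and pyramidal neurons. A P7 hippocampus contains a large cohort of young granule cells born before slicing. Those cells could hold the signal above half its starting value after production had largely stopped. Conversely, their maturation or death could lower the signal while progenitors continued dividing. Homogenizing the slice erases the distinction, and neither a stable reference nor good viability restores it. Because the error could run either way, the crossing point would not even be a conservative limit.

I would make one change before booking litters, replacing the qPCR endpoint with birth dating. Give separate inserts a short EdU pulse on days 0, 1, 3, 7 and 15, allow each the same chase of roughly a week, and count cells positive for both EdU and Prox1 per dentate gyrus. Define shelf life as the last pulse day yielding at least half the day 0 count. This measures new granule cells that survive long enough to be traced. I am confident that NeuroD1 alone risks a misleading shelf life, though unsure in which direction.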